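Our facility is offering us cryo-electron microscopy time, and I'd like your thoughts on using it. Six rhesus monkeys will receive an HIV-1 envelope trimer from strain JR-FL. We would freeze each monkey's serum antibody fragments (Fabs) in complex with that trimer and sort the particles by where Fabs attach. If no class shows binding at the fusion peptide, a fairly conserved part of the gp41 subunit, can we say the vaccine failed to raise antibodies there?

A serum map shows only the antibodies resolved on the particular protein used. In negative-stain maps from rabbits immunized with the trimer AMC011, the vaccine trimer misses gp41 responses that the related AMC009 brings out. That isn't established for monkeys or frozen specimens, but the same gap would make you dismiss a response your vaccine had raised.

Pick a stable trimer that conserves the site, starting within the same genetic subtype at about 85% amino acid similarity. For every negative monkey, prepare that complex and a fresh JR-FL complex, keeping Fab amounts and particle counts equal. If new sites appear only on the relative, run all six monkeys on both. If the fresh JR-FL complex adds sites, start with replicates or larger datasets. If nothing changes, stay with JR-FL.

*Do we know why the vaccine's own trimer would miss them?*

The cause is unsettled. Scarce antibodies might be hard to resolve beside dominant ones, or faint responses might come and go between preparations. Book both complexes to cover either possibility, and describe anything still unseen as "not detected with these probes."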